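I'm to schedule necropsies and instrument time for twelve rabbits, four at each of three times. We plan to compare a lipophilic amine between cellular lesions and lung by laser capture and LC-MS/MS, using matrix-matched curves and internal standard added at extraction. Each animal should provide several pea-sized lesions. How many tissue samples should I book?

Two regions per animal makes 24, provided that both are measured on the same scale. Yet nothing tracks the analyte until extraction, and when losses go untracked, different materials can end up on different scales.

Microdissected lesions can fall much further short than lung, probably from degradation or incomplete release. If our drug does that, we could rank the tissues backwards, and extra replicates would merely tighten the wrong answer.

Each tissue needs a conventional homogenate from the same rabbit as its anchor, so I'll book at least 48 samples, plus calibrators and controls. Every necropsy needs time to excise lesions, trim off adhering lung and reserve uninvolved tissue before the rest is mounted. I'll schedule the regional comparison last, after we've estimated each tissue's microdissected-to-homogenate ratio, with its interval, and divided the microdissected values by it.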